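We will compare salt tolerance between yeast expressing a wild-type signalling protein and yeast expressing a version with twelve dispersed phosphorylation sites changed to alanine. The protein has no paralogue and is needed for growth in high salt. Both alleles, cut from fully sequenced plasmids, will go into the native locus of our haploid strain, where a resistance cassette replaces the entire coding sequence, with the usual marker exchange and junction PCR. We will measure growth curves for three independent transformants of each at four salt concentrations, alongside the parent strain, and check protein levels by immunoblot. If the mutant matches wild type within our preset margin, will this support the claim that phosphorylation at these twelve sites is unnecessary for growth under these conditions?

A mutant that grows like wild type is only informative if it really carries all twelve substitutions. With dispersed changes, recombination can cross over inside a gene and leave some wild-type sites behind, which junction PCR would miss. That requires a resident coding sequence to pair with, however, and ours has been entirely replaced by the cassette. Homology is confined to the flanks, so the whole allele has to enter between them. The strain is haploid and there is no paralogue to supply another template. Since the fragments come from fully sequenced plasmids, we have little reason to fear a partial mutant.

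Strain construction could also affect growth through the marker exchange or a chance mutation. Both alleles enter the same locus in the same background by the same route, so any effect of the procedure is shared. A rare suppressor might rescue one defective transformant, but it is very unlikely to arise in three independent ones and restore each to wild-type growth.

Protein abundance deserves a thought, because twelve alanines could alter stability, and extra protein might hide weaker activity. Expression from the native locus avoids variation in plasmid copy number, and the immunoblot would reveal a substantial difference. Alanine also removes a hydroxyl group as well as preventing phosphorylation, but that would mainly complicate the interpretation of a defect. Normal growth would show that the cells manage without either.

Could the assay simply be too mild to separate the strains? The protein is needed in high salt, and the parent lacking it runs alongside at all four concentrations. Its failure to grow will show where the protein matters, while the preset margin defines what counts as a match.

We can go ahead as planned. If the mutant matches within that margin, we can be confident that the result supports the claim that phosphorylation at these twelve sites is unnecessary for growth under the conditions tested.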